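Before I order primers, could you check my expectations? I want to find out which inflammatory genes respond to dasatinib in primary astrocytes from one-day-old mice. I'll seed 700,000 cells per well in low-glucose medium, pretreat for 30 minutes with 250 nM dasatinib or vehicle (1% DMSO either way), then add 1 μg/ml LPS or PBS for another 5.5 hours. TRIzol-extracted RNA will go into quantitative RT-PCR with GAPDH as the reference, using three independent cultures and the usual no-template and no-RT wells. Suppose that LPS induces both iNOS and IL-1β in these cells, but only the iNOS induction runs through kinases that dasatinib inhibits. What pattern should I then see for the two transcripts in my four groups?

The prediction depends on dasatinib reaching its targets in time and leaving the cells otherwise competent. It enters cells quickly and inhibits Src-family and Abl kinases at low nanomolar concentrations, so 250 nM with a 30-minute pretreatment should be ample. Both transcripts are normally well induced within 5.5 hours of LPS.

As an anticancer drug, dasatinib might lower inflammatory readouts by killing cells or slowing division. The total exposure is only six hours, however, which is a small part of an astrocyte's cell cycle, and substantial death is unlikely at this dose. Normalising to GAPDH also corrects for modest differences in cell number. Toxicity would have to be severe enough to impair transcription in the surviving cells, and that would tend to lower IL-1β as well as iNOS.

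The 1% DMSO is on the high side and could dampen the LPS response somewhat. It is present in all four groups, though, and would have to nearly abolish induction to obscure the pattern, which is unlikely with 1 μg/ml LPS.

The expected pattern is therefore a selective loss of iNOS induction. Vehicle plus PBS should give low levels of both transcripts, and dasatinib plus PBS should look much the same. Vehicle plus LPS should raise both strongly. Dasatinib plus LPS should give markedly less iNOS than LPS alone, approaching baseline if the dependence on those kinases is complete, while IL-1β stays about as high as with LPS alone. Since unstimulated iNOS may lie near the detection limit, the direct comparison between the two LPS groups will be the most precise measure of the drug's effect.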